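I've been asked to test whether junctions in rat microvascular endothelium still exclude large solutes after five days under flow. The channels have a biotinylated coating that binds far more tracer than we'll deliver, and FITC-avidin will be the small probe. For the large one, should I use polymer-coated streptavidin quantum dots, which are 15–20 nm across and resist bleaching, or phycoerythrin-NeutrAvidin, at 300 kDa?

Saturating the capture layer is the obvious worry, but we have binding capacity to spare.

What bothers me more is that I'll be attributing a difference between two probes to their size, when they may differ in other ways too. A sieve only sorts what goes through it. If a probe's surface lets it take another path, its flux says little about the holes.

Here the sieve is the junctions, and the probe with another path is the dot. In these cultures the dots appear to cross through cell bodies, which offer far more area than the seams between them. Their amphiphilic coating may be the reason, though that's unproven. I should expect their baseline apparent permeability to be about four times avidin's. With my large probe outrunning my small one, I could report that the junctions had lost their selectivity when they were perfectly sound.

So I'll use phycoerythrin-NeutrAvidin, because size predicts permeability only among tracers that share a route. I'll perfuse each protein at about 0.1 µM in 1% albumin, record the luminal intensity, and image the substrate after a brief flush every two minutes for twenty minutes. If the junctions are selective, the large protein's permeability should be roughly a third of avidin's. Baseline deposits will be faint, so I'll finish with 10 nM platelet-activating factor and overlay them on cell outlines, looking for avidin along the borders and the large protein where three cells meet.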